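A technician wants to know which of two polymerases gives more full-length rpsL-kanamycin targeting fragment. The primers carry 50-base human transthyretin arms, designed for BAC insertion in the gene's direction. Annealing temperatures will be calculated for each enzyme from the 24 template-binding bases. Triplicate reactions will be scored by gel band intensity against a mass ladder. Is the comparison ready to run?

Model answer. Long tails can inflate a calculated annealing temperature, but only the binding bases are being counted.

The design does fix the direction of a temporary insert, which can govern whether a cloning intermediate survives in its host. At transthyretin, this cassette gives no stable BAC intermediate in the gene's direction, for unknown reasons, and must be reversed. These fragments would presumably fail in that use.

However, the question concerns the amount of DNA made in a tube. That is settled before any BAC could be propagated, so later instability cannot change which enzyme wins. The comparison is ready. Use the primers as designed, give both enzymes equal template and cycle numbers, and compare the full-length bands.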